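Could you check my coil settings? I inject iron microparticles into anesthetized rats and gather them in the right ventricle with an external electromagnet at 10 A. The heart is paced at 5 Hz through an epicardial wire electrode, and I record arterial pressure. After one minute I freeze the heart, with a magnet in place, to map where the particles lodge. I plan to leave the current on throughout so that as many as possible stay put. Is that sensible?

Yes, leave it on. A sustained field causes trouble when loose particles must themselves trigger the beats. They apparently need to come away from the wall and hit it again, so the field then has to be zero for most of each cycle, even though some wash out.

Your beats come from an electrode, so the particles only have to stay where they are, and steady current does that well. Energize the coil before injecting, hold the current through the minute while watching coil temperature, and freeze the heart as planned.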